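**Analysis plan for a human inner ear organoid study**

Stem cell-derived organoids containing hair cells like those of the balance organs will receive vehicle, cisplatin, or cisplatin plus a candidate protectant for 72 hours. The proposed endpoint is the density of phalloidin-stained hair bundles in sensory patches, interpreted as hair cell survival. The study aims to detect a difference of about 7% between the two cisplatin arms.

**Rationale.** In cochlear explants from newborn CD-1 mice, 48 hours of 5 μM cisplatin leaves somewhat under a tenth of outer hair cells with a bundle but no detectable body. That finding may not extend to organoids. If it does, bundle density would overstate intact cells, and unequal inflation between arms could create or conceal a 7% difference.

**Preliminary check.** A few organoids from every arm, including vehicle, will be fixed, permeabilized and stained with phalloidin, anti-myosin VIIa to show bodies, and a nuclear dye. A scorer will focus through the epithelium and record the fraction of bundles lacking bodies. A healthy nucleus beneath such a bundle, above the supporting cell layer, will prompt staining with a second body marker before the cell is classed as lost. No correction factor will be imported from mice.

**Endpoint rule.** Bundle density will be retained for relative comparisons if the fractions are similar across arms or small beside 7%. Otherwise, all arms will be scored for cells with both bundle and body, in equal areas of comparable sensory patches.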